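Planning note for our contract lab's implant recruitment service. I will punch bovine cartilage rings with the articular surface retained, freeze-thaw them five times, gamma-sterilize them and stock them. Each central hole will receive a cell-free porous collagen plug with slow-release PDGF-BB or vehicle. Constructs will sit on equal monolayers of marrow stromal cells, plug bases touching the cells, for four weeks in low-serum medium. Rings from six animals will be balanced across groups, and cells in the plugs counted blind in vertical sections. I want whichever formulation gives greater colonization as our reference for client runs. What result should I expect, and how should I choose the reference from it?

You should expect more cells in the PDGF-BB plugs, probably densest near the base and thinning upward. PDGF-BB attracts marrow stromal cells, and low serum leaves little competing stimulus. Vehicle plugs should still acquire some cells, since porous collagen is touching the monolayer.

PDGF-BB also promotes division and survival, including in the monolayer beneath, so four-week counts will combine those effects with migration. That would matter if you were claiming chemotaxis specifically. Your criterion is colonization, however, and all three are legitimate contributions to it.

The rings could have effects of their own. Surviving chondrocytes might enter the plugs, but five freeze-thaw cycles followed by sterilizing irradiation dispose of that concern. Processing can alter the matrix and release cell debris or stored growth factors, but both groups receive the same treatment, with animals balanced between them. The plugs go in afterward, so irradiating the rings cannot damage the PDGF-BB. The retained articular surface may carry lubricin, which discourages attachment, but your cells have direct access to the plug base and need not cross that surface or dense cartilage. Likewise, any PDGF-BB bound by the ring is unlikely to erase a stimulus released within the very scaffold the cells are entering.

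None of these poses much risk of selecting the wrong reference, so go ahead as planned. Compare the blinded counts per section area between formulations within each animal, giving six paired differences, and adopt the formulation with consistently greater colonization. That will most likely be PDGF-BB, although the margin depends on your dose and release rate. If the difference is indistinguishable from the variation between pairs, keep vehicle as the simpler baseline, since this PDGF-BB formulation would not have earned a role as your positive reference.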